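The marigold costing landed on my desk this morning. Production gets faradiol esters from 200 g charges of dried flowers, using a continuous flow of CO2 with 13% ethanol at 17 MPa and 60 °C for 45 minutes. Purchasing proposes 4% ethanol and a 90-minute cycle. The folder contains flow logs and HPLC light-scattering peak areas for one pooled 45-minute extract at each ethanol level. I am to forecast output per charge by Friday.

I could assume the flowers hold one extractable amount and solve for a slower rate at 4%. That would build recovery into my answer, when the leaner fluid might actually stall at a lower level. Nor can I assume it stalls, since weaker conditions sometimes keep delivering until they nearly draw even. The literature shows both, so I have to check these flowers.

First, I will request a run of at least 90 minutes at each level, with a fraction every 15 minutes. I also need a detector calibration. Light scattering is nonlinear, so raw areas could exaggerate the gap and undercount the dilute tail.

Second, I will graph accumulated ester mass per gram against F = flow × time / flower mass. Our large charge may see much less solvent per gram than a bench cell, so extra time could still pay. I will avoid percent-of-final plots, which force the curves to meet.

Third, I will fit Y = A × (1 − exp(−kF)) with an independent plateau A and rate constant k for each run, merging the plateaus only if the data converge.

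Fourth comes the number that matters most. Relative output equals the 4%-to-13% yield ratio at 45 minutes, times the factor by which the 4% run grows between 45 and 90 minutes. About 1.1 is reasonable only if that run has flattened. Otherwise its late fractions must set the factor. If it stalls low, I will put the residue through 13% ethanol and look for a fresh release.

Fifth, I will propose a Box-Behnken design covering ethanol, temperature and pressure, with repeated center points, because the cost of cutting ethanol depends on the other two.

Finally, I will recommend a setting that plateaus high, with the cycle ending where the curve flattens. That may give purchasing its saving anyway.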